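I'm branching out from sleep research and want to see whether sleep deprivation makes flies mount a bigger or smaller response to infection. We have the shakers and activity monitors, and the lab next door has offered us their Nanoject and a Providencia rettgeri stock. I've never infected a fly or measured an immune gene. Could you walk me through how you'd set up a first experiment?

I'd deprive flies for one night, infect them the next morning, and measure both immune gene expression and bacterial load. You need both, because higher expression can mean either a stronger response or simply more bacteria.

Use five- to seven-day-old flies of one sex at 25°C. Shake half for the 12-hour night, about two seconds at random within every 20, and confirm sleep loss on the monitors. Split both rested and deprived flies into uninjected, PBS-injected and infected groups, since shaking and wounding can each induce immune genes. Inject within an hour or two of lights-on, alternating groups, because time of day affects the outcome.

Grow the bacteria overnight in LB, resuspend in PBS to an OD600 of 0.1, and inject 23 nl into the abdomen under brief CO2, giving roughly a few thousand cells. Check your biosafety approval first, as P. rettgeri is usually handled at level 2. Ask your neighbours to watch you practise with dyed PBS until nearly all your flies survive, then pilot a few doses to find one that kills about half.

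At six hours, freeze three pools of eight flies per group. Extract with TRIzol, treat with DNase, reverse transcribe 500 ng, and run qPCR with published primers for Attacin D and Diptericin, which report on the Imd pathway, and Drosomycin, which reports mostly on the Toll pathway. Normalise to RpL32. Infection should raise Diptericin a hundredfold or more over uninjected flies, but after a strong dose it can miss a bigger-than-normal response, so make Attacin D your main readout. That may not hold in every lab, so check in your pilot which gene exceeds wild type in an overresponding strain such as a pirk mutant, if you can get one.

For load, homogenise a dozen flies individually per infected group at about 16 hours and plate tenfold dilutions on LB. Plate a few straight after injection too, to confirm the dose. Follow another 40 per group for survival over five days. Repeat on three separate days, and test for an interaction between sleep and infection using delta Ct values.

If you see an effect, add a daytime-shaken control to help separate sleep loss from mechanical stress. If loads differ, repeat with heat-killed bacteria so that everyone gets the same stimulus.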